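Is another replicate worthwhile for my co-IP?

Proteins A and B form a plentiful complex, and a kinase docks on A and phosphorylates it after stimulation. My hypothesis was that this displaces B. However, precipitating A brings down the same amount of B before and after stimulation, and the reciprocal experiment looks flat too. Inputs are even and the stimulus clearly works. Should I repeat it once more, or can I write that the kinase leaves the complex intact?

Neither yet. Both baits sample every complex in the cell, so more replicates would share the same blind spot. The expected decrease is the kinase-bound fraction multiplied by the proportion losing B. With one complex in a hundred bound, even complete loss barely registers.

Immunoprecipitate total kinase from resting and stimulated cells, alongside an IgG control, and quantify kinase, A and B. If B/A declines while A/kinase holds, the kinase's own pool has changed composition. If A and B decline in step, it simply holds fewer complexes. This requires binding that survives washing.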